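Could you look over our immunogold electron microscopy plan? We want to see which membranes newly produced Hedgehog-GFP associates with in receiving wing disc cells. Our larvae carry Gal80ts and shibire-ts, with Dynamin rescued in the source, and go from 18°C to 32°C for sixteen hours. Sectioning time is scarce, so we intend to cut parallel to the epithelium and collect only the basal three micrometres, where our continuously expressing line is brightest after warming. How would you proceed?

Your sectioning depth comes from a line that made Hedgehog long before the block, whereas your samples start making it as the block begins. Constitutive expression gives basal membrane accumulation, possibly from old protein or higher dose. Simultaneous induction gives apically biased puncta without that buildup, so your grids would miss much of the label.

First, image sibling discs by confocal through their full depth at 0.5 µm spacing, and locate the puncta in XZ views. The apical bias rests on limited, qualitative evidence, which makes this check worthwhile.

Then cut perpendicular to the epithelium, across the source boundary, keeping everything from peripodial cells and lumen to the basal surface. Sample all depths equally, mainly within about 10 µm of the source. Establish background gold on uninduced discs, and process unblocked and constitutive controls alongside. Fix quickly, because cooling can release the block.

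Report the result as sites of accumulation. It cannot establish a route, particularly as fixation may destroy thin basal protrusions.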